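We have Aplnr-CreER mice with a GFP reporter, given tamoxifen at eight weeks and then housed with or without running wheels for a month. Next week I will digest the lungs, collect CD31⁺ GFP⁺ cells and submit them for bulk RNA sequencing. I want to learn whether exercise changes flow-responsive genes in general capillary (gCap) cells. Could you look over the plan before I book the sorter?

Your question needs a tighter sort, because flow-responsive genes also differ between vessel types. This driver marks mainly gCap cells, but in sections roughly 4% of marked cells sit in arteries and veins, large ones included. Imaging may overlook the smallest vessels, and purity after sorting is unmeasured. Your gate therefore gives enrichment, and shifting carryover could resemble an exercise response. Finding Gpihbp1 won't settle it, since labeled venules express it too.

Run a pilot first.

1. Take live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets as the parent.
2. Try removing CD157⁺ venous cells and keeping Kit-high cells, with boundaries set by fluorescence-minus-one controls. Both antibodies need validation.
3. Collect the parent, the CD157⁻ Kit-high fraction and the rejects.
4. Measure venous Slc6a2 and Amigo2, arterial Gja5, and Aplnr in each.
5. Tighten until the venous and arterial signals stop falling or cells become too scarce.

The decisive evidence is loss of contaminant markers you did not sort on. If they persist, report gCap-enriched Aplnr-lineage endothelium or switch to single-cell sequencing.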